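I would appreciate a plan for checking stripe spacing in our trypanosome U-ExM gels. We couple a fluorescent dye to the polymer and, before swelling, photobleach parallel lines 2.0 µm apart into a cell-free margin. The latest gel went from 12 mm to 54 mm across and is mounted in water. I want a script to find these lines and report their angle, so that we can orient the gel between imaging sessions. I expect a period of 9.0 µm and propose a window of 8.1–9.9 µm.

Your prediction is sound, and you can go ahead with that window.

Multiplying a native spacing by the gel factor becomes risky when the repeat belongs to a biological structure, whose expansion probably depends on its composition. Corset microtubules in *Trypanosoma brucei* sit about 300 nm apart, an apparent sixfold increase, even where the gel, cell length and round axonemes indicate about 4.7-fold. Such structures need a broad search before a narrow window is chosen.

Your lines, however, are marked in the polymer of a cell-free margin. They are made of the very material whose swelling you measured, so the gel factor is the right one to use.

1. Calculate the factor as 54/12 = 4.5, giving a period of 2.0 × 4.5 = 9.0 µm.
2. Keep the gel in the water in which you measured it, and stop it from drying. If you change the medium, measure the diameter again. Concentrated sucrose, for example, shrinks gels by about 10%.
3. Lay the patterned margin flat against the coverslip and image it with calibrated pixels of about 1 µm. Include plenty of lines, since a longer pattern gives a sharper peak. A field 360 µm wide holds about forty.
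4. Average the planes containing the pattern, subtract the mean intensity and compute the two-dimensional Fourier transform.
5. Find the strongest pair of peaks between 0.101 and 0.123 cycles/µm, which matches your proposed window. Allow any direction, because the gel may have rotated during mounting.
6. Calculate the period as 1/frequency. The lines run at 90 degrees to the direction joining the two peaks, and an overlay on one image will confirm your script's angle convention.
7. Save the angle, period and gel factor for each session, and use the difference between angles to correct the rotation.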